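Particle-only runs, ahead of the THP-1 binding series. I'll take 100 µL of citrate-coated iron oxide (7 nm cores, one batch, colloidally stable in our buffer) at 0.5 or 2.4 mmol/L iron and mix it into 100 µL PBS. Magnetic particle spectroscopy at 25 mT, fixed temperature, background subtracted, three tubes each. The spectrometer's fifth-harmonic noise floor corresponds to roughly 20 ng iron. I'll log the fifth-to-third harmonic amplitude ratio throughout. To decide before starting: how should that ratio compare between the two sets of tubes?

Both harmonics scale with the amount of iron, so concentration cancels in their ratio provided the particles respond independently and remain in the same state. Your final concentrations are 0.25 and 1.2 mmol/L. Even the higher gives a core volume fraction of only roughly 0.002%, with particles some thirty diameters apart. Dipolar coupling would need separations of a few diameters or less, so it is negligible here.

The PBS does more than dilute, since salt screens the citrate charge and phosphate can compete for the oxide surface. Mixing also lowers any free citrate. These effects could shift the ratio if they caused different amounts of clustering at the two doses, but your batch is stable in this buffer and both sets receive the same PBS fraction. Cores of 7 nm also relax mainly by the internal Néel mechanism, so small changes in coating or viscosity, or a little adsorption to the tube, should barely register.

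The tube, buffer and instrument contribute background, which would distort the weak fifth harmonic first. However, your tubes contain about 2.8 and 13.4 µg iron, roughly 140 and 670 times the noise floor. That means fifth-harmonic noise of roughly 0.7% and 0.15%, with the steady background already subtracted.

You should see the same fifth-to-third ratio in both sets, within measurement scatter and steady over time. The individual amplitudes will be about 4.8 times larger at the higher concentration, and the dilute tubes will give a slightly noisier ratio.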